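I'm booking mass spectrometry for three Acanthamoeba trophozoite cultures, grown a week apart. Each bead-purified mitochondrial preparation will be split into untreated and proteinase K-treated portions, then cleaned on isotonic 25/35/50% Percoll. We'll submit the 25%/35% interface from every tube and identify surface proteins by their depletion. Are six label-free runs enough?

Before counting runs, consider that you are sampling one fixed position after a treatment that could change where things travel. When digestion frees a particle from lighter material, its density rises, and the same position in two tubes no longer holds the same population.

Isolated mitochondria are probably buoyed by bits of foreign membrane attached through proteins. Your controls would keep these, while the treated organelles would lose them and drop past your collection point. Even matrix proteins could then look depleted and be scored as surface proteins. More replicates would only make that error more convincing.

Expect the digested mitochondria, still intact, at 35%/50%, and the untreated ones at 25%/35% regardless of beads. Schedule a marker blot ahead of the booking, with about 2 mL collected from each interface of every tube, making twelve fractions. Probe for matrix, intermembrane-space and contaminant proteins. Your six core runs should be the verified main bands, lower for treated and upper for control. Keep the other six fractions, since a protein lost from the treated band may have left on a contaminating membrane.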